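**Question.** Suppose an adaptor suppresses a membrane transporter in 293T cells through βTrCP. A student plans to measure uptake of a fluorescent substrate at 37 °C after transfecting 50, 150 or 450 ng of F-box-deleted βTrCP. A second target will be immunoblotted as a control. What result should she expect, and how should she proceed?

**Model answer.** The design checks a perturbation by one protein's abundance, then applies it to another's function. Validation doesn't automatically carry across substrates or readouts, so real dependence may go undetected.

Uptake might recover, but it could stay suppressed at all three doses while the control band returns. This dominant negative can behave that way, although the cause and frequency are unknown. Excluding βTrCP would then be an error.

She should knock out both paralogs, sequence all alleles, and restore each singly, since adaptors can prefer one, as HIV-1 Vpu prefers βTrCP2. Uptake without adaptor divided by uptake with it should approach one in the knockout and rise with the appropriate add-back. A ligase-binding mutant of the adaptor should differ from wild type only where usable ligase is present, provided that the mutation spares its other relevant partners.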